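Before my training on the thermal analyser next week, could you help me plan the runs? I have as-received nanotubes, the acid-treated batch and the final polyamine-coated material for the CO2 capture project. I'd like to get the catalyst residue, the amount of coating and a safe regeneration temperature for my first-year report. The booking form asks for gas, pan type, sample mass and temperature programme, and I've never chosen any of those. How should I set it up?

I'd book air runs for residue, nitrogen runs for coating, and a separate isothermal test for regeneration. Request open alumina pans of about 70 µL, 5 mg per run and a gas flow of about 50 mL/min. Press the powder down gently below the rim, handling it in an enclosure suitable for nanotubes. Start each ramp with 30 minutes at 100 °C to remove water and CO2, and use the mass at the end of that hold as your reference.

For catalyst residue, heat the as-received and acid-treated tubes in air at 10 °C/min to 900 °C. What remains is mostly metal oxide, so report it as ash unless you know the composition. Use 10 mg if the residue is very small.

For coating, heat the acid-treated and coated tubes in nitrogen at 10 °C/min to 800 °C, purging well first. In air, the tubes may burn along with the polyamine at temperatures where uncoated ones are stable, inflating the result even after correction. Compare losses where the polymer step has finished, usually around 500 °C. The polymer fraction is the coated loss minus the acid-treated loss, divided by the neat polymer loss minus the acid-treated loss, so bring some neat polyamine too. Losses of 35%, 5% and 98%, respectively, would mean 32% coating. This assumes each component behaves as it does alone, so check it by sending the same three materials, well dried, for CHN elemental analysis and using their nitrogen percentages in the same formula.

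For regeneration, a ramp's decomposition onset will be misleadingly high, because slow degradation starts much earlier. Hold fresh coated material in nitrogen for two hours each at 80, 100 and 120 °C, looking for continued loss after the initial desorption. Around 100 °C is a sensible first choice. Confirm it with ten cycles of 60 minutes in CO2 at your capture temperature and 30 minutes in nitrogen at the regeneration temperature, checking that capacity holds. Hot air or hot, dry CO2 will damage the amines faster.

Allow about three hours per ramp with cooling, and a full day for cycling. Ask now whether CO2 is connected, and include an empty pan blank for each programme. For the training itself, the as-received tubes in air make the easiest first run.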